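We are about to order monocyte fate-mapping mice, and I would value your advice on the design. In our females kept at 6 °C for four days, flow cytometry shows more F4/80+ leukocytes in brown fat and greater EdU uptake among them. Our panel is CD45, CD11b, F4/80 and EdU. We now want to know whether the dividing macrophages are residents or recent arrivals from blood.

Your only macrophage markers are F4/80 and CD11b, and the monocyte-derived dendritic cells that expand in cold brown fat carry both. Fate mapping cannot separate them from recruited macrophages, since monocytes produce each. Settle identity before origin. Repeat the pulse, remove eosinophils and monocytes, and read EdU separately in CD64+MerTK+ macrophages and in the CD11c+MHCII+ dendritic cells left over. Expect dendritic cells to carry most of the label, although only transcripts support that prediction so far. Trace the dividing macrophages only if cold raises labelling in the macrophage gate itself.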